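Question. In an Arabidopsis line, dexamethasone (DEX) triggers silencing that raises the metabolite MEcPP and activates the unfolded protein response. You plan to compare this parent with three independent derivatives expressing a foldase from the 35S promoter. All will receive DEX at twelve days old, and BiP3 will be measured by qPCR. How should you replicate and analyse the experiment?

Model answer. Before choosing a test, ask whether anything accompanies the added protein, since whatever is used to supply an agent can have effects that get attributed to it. With an estradiol-inducible foldase this would matter. Estradiol itself can dampen BiP3 induction in this background without altering silencing or MEcPP, so parental plants given both inducers would take priority over unstressed baselines.

That error requires a treatment that only the overexpressing plants receive. The 35S promoter is constitutive, and every plant here meets the same chemicals, so the ordinary comparison with the parent stands.

Grow all four genotypes together in several independent batches, counting each plate's pooled seedlings as one replicate. Confirm comparable silencing, calculate Ct(reference) − Ct(BiP3), and compare each derivative with the parent, treating batch as a block. Look for agreement among the three lines.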